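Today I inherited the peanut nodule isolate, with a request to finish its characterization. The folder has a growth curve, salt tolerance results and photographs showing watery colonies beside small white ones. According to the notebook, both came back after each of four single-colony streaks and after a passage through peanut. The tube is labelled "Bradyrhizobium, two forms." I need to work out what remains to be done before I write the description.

My first thought is to trust the label, but that assumes every picked colony began as one cell. If two bacteria stick together, I could streak them indefinitely and keep getting both. The plant passage doesn't reassure me either, since a non-nodulator can share a nodule with a nodulator. I'll handle this as a suspected mixture.

I'll start three independent cultures for BOX-PCR. Clearly conflicting patterns would strengthen my suspicion, while one wandering band would hardly count.

What the notebook lacks is any forceful attempt to pull the cells apart. I'll suspend one colony in buffer containing sodium deoxycholate and vortex it at maximum for five timed minutes. I have no established concentration to follow, so I'll prepare a dilute series and a tube without detergent. I need a condition where both types live, or I'll have killed one and called it purification. The evidence behind this treatment is thin, and that extra tube will also tell me whether shaking alone suffices.

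Next come dilution plates, kept for at least a week. Fast growers could be up in two days, but bradyrhizobia take five or more. I'll pick several of each type and check that every line keeps a single morphology and a repeatable fingerprint.

Then each line goes onto peanut by itself, alongside uninoculated plants. Nodules from a pure line should give back only that type. I'll save any non-nodulators as possible companions.

For identification I'll use 16S backed by housekeeping genes, and compare fingerprints even if the species names agree. Any surprising nodulator gets checked for nodC and nifH.

If the lines breed true and differ genetically, I'll describe co-isolated strains and redo growth and salt tolerance. If they match, particularly if dispersed cells regenerate both forms, I'll consider dimorphism. Today the label becomes "two colony types, purity unresolved."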